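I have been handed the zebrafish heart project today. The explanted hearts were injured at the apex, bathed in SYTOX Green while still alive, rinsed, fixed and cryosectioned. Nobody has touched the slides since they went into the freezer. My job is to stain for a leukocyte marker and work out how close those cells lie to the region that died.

I need SYTOX to show which cells were dead before fixation. It may still be localized now, but wetting could spread it to every nucleus and exaggerate the injury. So I'll warm the slides sealed with desiccant, air-dry them in the dark, and photograph whole sections before any buffer or mountant goes on. Afterward I'll immunostain, register by the heart's outline and cavities, and take the dead zone from the dry picture. The spreading is only a qualitative finding from tumor tissue, so I'll first image one spare section dry and then wet.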